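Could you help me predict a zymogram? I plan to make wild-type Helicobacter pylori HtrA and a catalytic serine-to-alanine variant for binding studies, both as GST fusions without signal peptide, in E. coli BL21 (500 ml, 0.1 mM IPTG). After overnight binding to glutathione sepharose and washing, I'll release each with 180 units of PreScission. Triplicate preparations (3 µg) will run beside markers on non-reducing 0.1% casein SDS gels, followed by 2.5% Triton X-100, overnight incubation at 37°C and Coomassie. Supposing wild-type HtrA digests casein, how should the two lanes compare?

A casein zymogram separates proteins before testing their activity. SDS holds proteases largely inactive during the run, Triton removes it so that they can refold, and overnight digestion clears the casein wherever an active enzyme has stopped. Coomassie then shows clear bands on a blue background, each tied to a position in the gel.

The wild-type lane should therefore show clearing at roughly 50 kDa, the size of the tag-free monomer. You may also see clear bands higher up, from oligomers that survive unheated, non-reducing conditions, and slightly lower down, from self-processed forms. The serine-to-alanine variant lacks the catalytic nucleophile and should give no clearing. At 3 µg, it will probably appear as a darker blue band near 50 kDa, and it may look more intact than the wild type because it cannot cleave itself.

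Could something else in a one-step preparation clear the casein? PreScission is close in size, at about 46 kDa, but it needs a specific recognition sequence and is not a general caseinase. It also carries GST, so most stays on the resin. As for host enzymes, BL21 lacks Lon and OmpT, and any other protease would have to survive the washes, refold after SDS and migrate with HtrA to mislead you. Both proteins also come from the same strain by the same procedure, so such a contaminant should show up in the variant lane too. Clearing confined to the wild type can be assigned to HtrA.

Load both without boiling, and expect the same pattern across all three preparations: clear bands for the wild type, and stained protein without digestion for the variant.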